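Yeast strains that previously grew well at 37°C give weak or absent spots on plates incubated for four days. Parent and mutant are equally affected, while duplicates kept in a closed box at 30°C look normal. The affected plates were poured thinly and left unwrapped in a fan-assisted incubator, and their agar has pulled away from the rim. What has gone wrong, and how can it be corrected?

The plates have almost certainly dried out. Agar pulling away from the rim is the giveaway: warm, moving air strips water from thin plates, concentrating the medium and inhibiting parent and mutant alike.

Discard them and repeat with these changes:

1. Pour 25 to 30 mL per 90 mm plate, keeping volumes equal so that spots are comparable.
2. Dry the plates only until surface moisture disappears, spot fresh cultures, and let the drops soak in before inverting.
3. Incubate in a lidded box or loosely closed bag with a paper towel dampened with sterile water, away from the fan. Allow a little air exchange.
4. Box the 30°C controls identically, and photograph both sets daily from day two.

To confirm the cause, put one boxed and one unwrapped plate side by side at 37°C, weighing each before and after. Each gram lost is about a milliliter of water, and the boxed plate should lose little and grow normally.

If growth remains poor on agar that has stayed moist, check whether the incubator runs hot, using a calibrated thermometer in a flask of water on the same shelf. Adjust it or move to a verified still-air incubator. Don't score temperature sensitivity from the original plates, since the two sets differed in hydration as well as temperature.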